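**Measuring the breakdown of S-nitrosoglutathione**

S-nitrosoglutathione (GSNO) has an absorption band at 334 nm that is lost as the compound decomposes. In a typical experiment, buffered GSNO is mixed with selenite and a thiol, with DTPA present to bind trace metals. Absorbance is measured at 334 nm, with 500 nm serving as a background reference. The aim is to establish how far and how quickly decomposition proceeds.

Judge the extent from a time course and its spectra. At selenite concentrations of about 10 µM and above, absorbance can fall as GSNO is consumed and then rise to a stable plateau as secondary products accumulate. The 500 nm reference does not eliminate their contribution, so a late reading can suggest that half the GSNO survives when none does. Colloidal selenium may be responsible, but this is unconfirmed.

1. Scan GSNO alone, add selenite followed by thiol, and acquire spectra at 30-second intervals for about 30 minutes.
2. Plot A = A334 − A500. Watch uncorrected A480 for product growth.
3. Report (A_start − A_min)/A_start and the time of the minimum. When a rebound occurs, regard this fraction as a lower bound and examine whether the GSNO band is gone.
4. Obtain the rate constant b by fitting A(t) = c + a·exp(−bt) to the falling portion alone.

With cysteine, completion can take about five minutes. Slower thiols or a limited thiol supply can leave the reaction truly incomplete. Adopt a single endpoint only after a time course shows that products do not interfere.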